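An azidocoumarin dye is supposed to wait for copper and an alkyne before it reacts. At millimolar concentration, however, it can attach to an unusually reactive protein cysteine within an hour, releasing nitrogen and adding an unplanned species to the mass spectrum.

Maleimide dyes stray in another direction. They are meant for cysteine, but when that site is tied up in a disulfide, a long incubation puts them on amines. The mislabelled protein can even work in a binding assay. In each case, a reagent trusted with one reaction finds another group to attack.

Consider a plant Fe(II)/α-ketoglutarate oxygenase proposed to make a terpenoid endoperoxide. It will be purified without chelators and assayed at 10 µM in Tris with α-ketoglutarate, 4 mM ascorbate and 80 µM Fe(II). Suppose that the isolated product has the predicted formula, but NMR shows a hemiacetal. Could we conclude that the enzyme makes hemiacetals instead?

This mixture likewise offers an abundant reagent a second target. Iron beyond the enzyme's capacity stands in for the dye, and a newly formed O–O bond for the unintended site. With a fungal enzyme, supplementation can replace an endoperoxide with its hemiacetal isomer, probably through cleavage by free Fe(II). For the plant enzyme this is only a suspicion, but it leaves the conclusion unsupported. The dyes at least add mass, whereas rearrangement adds none, so chromatography must make the distinction.

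Assay the enzyme first with only its copurified iron, reserving a 100 µM supplement for a parallel reaction. Quench without acid and compare retention times. If a different peak of the same mass appears without the supplement, isolate it for NMR, then expose a little to Fe(II) and ascorbate without enzyme. If the suspicion is correct, it should become the hemiacetal.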